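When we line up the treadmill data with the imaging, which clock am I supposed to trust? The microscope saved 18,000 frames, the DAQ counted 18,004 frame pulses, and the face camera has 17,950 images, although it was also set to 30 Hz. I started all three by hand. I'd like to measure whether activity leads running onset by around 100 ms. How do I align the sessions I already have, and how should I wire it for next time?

Trust the DAQ, assuming it also recorded the treadmill, and give each imaging frame the time of its pulse.

First locate the four extra pulses by plotting the intervals. A separate cluster suggests a preview scan, and very short intervals suggest double counting. If the train is regular, they're probably unsaved frames at the end, but confirm with the microscope's timestamps and a short test recording with a timed light flash. Four frames is 133 ms, enough to create or erase your effect.

The camera's missing 50 images could reflect start and stop times, a different true rate or dropped frames. Check its timestamps for gaps, then match movement in the video to treadmill speed early and late in the session to fit offset and drift. Take running onset from the treadmill, and leave out sessions whose imaging offset stays ambiguous.

Next time, record the frame clock, encoder and camera exposure output on one DAQ, and trigger the camera from the frame clock. Start the DAQ first and stop it last. An LED in the camera's view, pulsed irregularly and logged on the DAQ, gives you a backup.

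Your lead is only three frames, so average many onsets, account for each cell's scan position, and keep speed smoothing minimal. Indicator rise time will make activity look slightly late.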